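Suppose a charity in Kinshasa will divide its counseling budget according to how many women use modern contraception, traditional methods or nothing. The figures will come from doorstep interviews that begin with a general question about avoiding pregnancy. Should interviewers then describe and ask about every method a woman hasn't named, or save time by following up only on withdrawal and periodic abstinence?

Cover every method. An open question records what a woman volunteers, so for any method:

Reports after prompting = volunteered reports + real use newly disclosed + false reports newly drawn out.

Following up only on traditional methods leaves the last two terms unmeasured for modern ones. Yet at selected sites in DRC and three other African countries, prompts usually add a few points of modern use and can double implant and injectable reports. Labs get different results, including no gain, so measure this in a pilot that also prompts women who deny use.

The total cannot separate those two terms. With consent, check prompt-only implant and injectable reports against clinic records. Confirmation close to that of volunteered reports points to real use, and much poorer confirmation suggests overreporting.

Now call the modern-only share M, the traditional-only share T and the share using both B. Modern use is M + B. Traditional use is T under most-effective-method coding, but T + B when every method counts, so the rule can reverse which type gains more.

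Calculate the budget from spontaneous and prompted answers under both rules, and present them together.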